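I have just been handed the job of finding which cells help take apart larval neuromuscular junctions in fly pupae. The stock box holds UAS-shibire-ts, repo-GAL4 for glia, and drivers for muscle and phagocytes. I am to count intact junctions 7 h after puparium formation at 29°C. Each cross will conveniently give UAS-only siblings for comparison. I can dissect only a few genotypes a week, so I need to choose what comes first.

I must cross repo-GAL4 to our background strain in round one, even if muscle and phagocytes wait. Without any shibire, this driver can leave around half to two-thirds of junctions standing. The nearly normal UAS-only siblings would hide that, and I could mistake background for a glial requirement.

That range rests on little evidence, so I will warm all three genotypes together and measure ours. My effect will be experimental arrest less the higher control's arrest, with uncertainty calculated by animal. If the driver alone arrests many junctions, I will backcross it or test Gliotactin-GAL4.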